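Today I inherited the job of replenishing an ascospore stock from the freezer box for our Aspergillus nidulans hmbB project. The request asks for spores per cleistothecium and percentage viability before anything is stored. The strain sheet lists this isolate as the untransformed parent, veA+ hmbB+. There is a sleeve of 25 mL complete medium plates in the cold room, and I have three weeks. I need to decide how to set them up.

The usual approach is to tape the plates after two days, and its flaw is that it can make an hmbB deletion strain look almost sterile. For that mutant I would pour 40–45 mL per 9 cm dish, leave it unsealed, and search the colony rim after about a month.

My isolate, though, is the parent with hmbB intact. It fruits sealed or unsealed, so that flaw doesn't touch this job. The plates in the cold room will do, and three weeks is enough.

I'll inoculate today, incubate at 37 °C in the dark, and tape on day two as always. At about two weeks I'll clean ten mature cleistothecia, note their diameters, and burst each into a measured volume for counting. I'm looking for bodies of around 180–300 µm containing between 100,000 and a million spores.

Then I'll spread a few hundred spores per plate. Dividing colonies by spores plated and multiplying by 100 should give something near 30%. The stock record will include agar volume, taping, harvest age and where I picked.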